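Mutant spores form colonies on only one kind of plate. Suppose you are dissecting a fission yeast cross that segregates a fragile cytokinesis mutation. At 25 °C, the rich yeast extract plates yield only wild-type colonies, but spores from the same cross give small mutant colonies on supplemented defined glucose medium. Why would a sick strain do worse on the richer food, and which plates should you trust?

Rich medium is not always the gentlest condition. This pattern is known in budding yeast of the W303 background, where spores lacking the cytokinesis gene HOF1 can all die on YPD at 25 °C although most grow on synthetic glucose medium. Even there the cause is unknown. A truncated septin-associated protein, Bud4, may add to the severity, but that is no established explanation and says nothing certain about fission yeast.

Treat a similar medium dependence as a possibility in your strain, and check it directly. Using one batch of spores, dissect about ten tetrads onto fresh plates of each medium. Incubate them together at 25 °C for up to a week. Genotype the survivors, then compare mutant colony numbers and sizes with those of their wild-type sisters. Confirmed haploid mutant colonies on either medium count as evidence of viability, while empty positions show failure only under that condition.

If the difference disappears and rich plates do as well, keep using them. If defined medium again recovers more mutants, use it for both dissection and maintenance.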